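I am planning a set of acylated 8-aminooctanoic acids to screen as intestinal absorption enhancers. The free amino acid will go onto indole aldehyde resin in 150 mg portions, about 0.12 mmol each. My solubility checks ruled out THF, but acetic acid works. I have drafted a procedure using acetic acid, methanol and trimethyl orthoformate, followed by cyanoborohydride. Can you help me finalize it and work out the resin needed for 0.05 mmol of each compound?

Swap the orthoformate for 5 g of beaded 3 Å molecular sieves per portion. Although orthoformate is commonly used with acid, keeping it here could leave you needing about three times as much resin. Support for that ratio is sparse, and one portion run each way will show whether it holds for your compound.

Suspend the resin and sieves in 5 mL of anhydrous methanol, then add a clear solution of 20 equivalents of amino acid in 7.5 mL of glacial acetic acid. Allow 18 hours of horizontal shaking at 37 °C.

Transfer the suspension to another tube without the sieves, flushing them with its supernatant. Give it 18 hours of stirring at room temperature with 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol. Hydrogen and possible HCN require venting in a hood, and the liquids belong in cyanide waste.

Wash out all dust with methanol, dry, and Fmoc-protect. Deprotect a dry, weighed sample with piperidine and read at 301 nm in a 1 cm cell. Calculate mmol/g as absorbance × mL × dilution factor / (7.8 × mg). Dividing 0.05 by this gives the grams required.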